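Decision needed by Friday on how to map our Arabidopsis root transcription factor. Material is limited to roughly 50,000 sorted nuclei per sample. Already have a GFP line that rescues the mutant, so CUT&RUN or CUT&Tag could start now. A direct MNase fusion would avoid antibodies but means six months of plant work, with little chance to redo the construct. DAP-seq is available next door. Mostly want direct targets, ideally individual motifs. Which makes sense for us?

I'd use CUT&RUN on the GFP line and run DAP-seq alongside it. You already know that fusion works, and 50,000 nuclei is a reasonable input. CUT&Tag's high-salt washes can strip transcription factors, and its bias towards open chromatin can mimic binding. The MNase fusion might sharpen resolution, but not enough to justify six months on one untested construct.

Pilot on unsorted root nuclei, comparing native material with light fixation (0.1% formaldehyde for about two minutes). Start with anti-GFP at 1:100 overnight and digest for 30 minutes on ice. Include H3K4me3 as a positive control and nuclei lacking the fusion, with the same antibody, as background. Keep EDTA and EGTA low during isolation, and use a library preparation that retains short fragments.

Then sequence three sorted replicates at about 10 million read pairs each, calling peaks from fragments under 120 bp. Motifs near summits that also appear in DAP-seq are your best candidates for direct sites, although closely spaced ones may need reporter mutations to separate. DAP-seq can fail if your factor needs a partner, and check whether the published Arabidopsis collection already covers it. Add RNA-seq of the mutant to see which bound genes respond.

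If the histone control works but your factor doesn't, try another GFP antibody and pool sorts, then fall back on crosslinked ChIP-seq from whole roots.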